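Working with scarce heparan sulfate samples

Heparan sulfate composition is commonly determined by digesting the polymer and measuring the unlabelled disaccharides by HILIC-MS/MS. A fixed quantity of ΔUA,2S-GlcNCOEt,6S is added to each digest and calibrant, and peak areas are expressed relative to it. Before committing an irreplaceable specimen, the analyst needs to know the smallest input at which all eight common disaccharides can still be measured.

Examine the analyte most like the internal standard first. Background from a constant spike can leave ΔUA,2S-GlcNAc,6S requiring roughly tenfold more material than even the fragile trisulfated disaccharide, so ranking by stability can mislead. This factor is poorly established and should be checked locally.

Inject replicate blanks containing only internal standard, monitor every analyte, and vary the spike. If background scales with it, reduce the spike as far as precision allows, or change lots. Report signals indistinguishable from these blanks as not detected. If the blanks are clean, investigate fragility and ionisation.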